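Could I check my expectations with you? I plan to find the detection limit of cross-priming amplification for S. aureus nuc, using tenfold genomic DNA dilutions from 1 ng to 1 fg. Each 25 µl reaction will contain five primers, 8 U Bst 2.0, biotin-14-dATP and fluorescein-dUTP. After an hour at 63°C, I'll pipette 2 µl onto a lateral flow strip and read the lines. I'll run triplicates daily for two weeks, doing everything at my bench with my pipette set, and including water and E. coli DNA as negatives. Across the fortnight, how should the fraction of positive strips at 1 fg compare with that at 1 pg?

Let's start by counting targets. An S. aureus genome weighs about 3 fg, so 1 pg supplies roughly 300 copies of nuc and 1 fg averages 0.3. Even with perfect single-copy detection, only about a quarter to a third of our 1 fg tubes should be positive.

Now we follow the pipette. Each positive tube makes perhaps 10^11 or more target copies, and we open it to load a strip. The pipettes, gloves, rack and bench then help us set up tomorrow's reactions. Just 10^-18 g of product holds several amplifiable copies, more than our 1 fg input. Bst copies uracil-containing DNA, and we have no glycosylase step, so the labelled dUTP gives no protection. With hundreds of tubes opened in one place, transferring that much is likely.

Next, we look at the labels. They enter any DNA the polymerase makes, so primer artefacts from five primers over an hour could also produce a test line. That depends on the primer set, and would show up in blanks from day one. Free labelled nucleotides can compete for strip binding sites, but that would weaken lines rather than create them.

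So we should expect 1 pg to be positive nearly throughout, while 1 fg starts mostly negative and then climbs towards the same rate, probably within days. The water and E. coli controls will turn positive too, and the apparent femtogram limit will reflect carryover. To measure the real limit, we need separate setup and readout rooms with dedicated pipettes, filter tips and one-way movement, or sealed strip cassettes. We can add dUTP with heat-labile uracil glycosylase from the first run, and should reject any run with positive blanks.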